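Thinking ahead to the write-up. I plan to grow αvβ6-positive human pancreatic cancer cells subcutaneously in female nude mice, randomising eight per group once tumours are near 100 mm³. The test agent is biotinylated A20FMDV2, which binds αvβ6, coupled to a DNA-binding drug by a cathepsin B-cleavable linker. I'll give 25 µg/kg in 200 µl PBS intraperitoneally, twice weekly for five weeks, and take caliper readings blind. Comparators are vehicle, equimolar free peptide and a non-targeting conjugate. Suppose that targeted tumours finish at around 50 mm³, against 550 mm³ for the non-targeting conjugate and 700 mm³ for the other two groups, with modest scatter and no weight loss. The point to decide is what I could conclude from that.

Going from 100 to 50 mm³ is regression by about half, while vehicle tumours grow sevenfold. Free peptide matches vehicle, so binding αvβ6 alone does not explain the effect at this dose. The non-targeting conjugate reduces final volume by only about 20%, so untargeted drug exposure explains little of it.

Could poor absorption from the abdomen, or rapid breakdown, undermine this? Those would be candidate explanations if treatment failed. Here a distant subcutaneous tumour shrinks, so enough active material arrives. If the conjugates merely fell apart and released circulating drug, both should perform similarly, yet final volumes differ elevenfold. Whatever is lost on the way does not change the interpretation.

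I could conclude that the conjugate, at 25 µg/kg twice weekly for five weeks, causes regression of these established αvβ6-positive pancreatic xenografts, with final volumes about 93% below vehicle and 91% below the non-targeting conjugate, without weight loss. Regression requires both the targeting peptide and the payload, supporting αvβ6-directed drug delivery.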